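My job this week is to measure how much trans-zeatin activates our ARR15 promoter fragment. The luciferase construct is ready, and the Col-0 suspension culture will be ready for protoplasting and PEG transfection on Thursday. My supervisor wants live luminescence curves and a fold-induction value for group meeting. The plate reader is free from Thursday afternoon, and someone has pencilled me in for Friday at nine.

That booking needs to change. By Friday, the plasmid will have been producing luciferase all night without hormone. The endogenous genes should still respond, but the reporter's increase would sit on so much background that I could miss most of it. Expressing readings relative to baseline would not bring it back.

If I finish washing at 10:00 on Thursday, the cells can sit at 25°C until 16:00. I will then dispense four mock and four treatment wells, add 200 µM D-luciferin, and collect readings at 5-minute intervals. At 17:00, they get solvent or 1 µM trans-zeatin, and the reader runs for up to 10 more hours.

Provided the baselines agree, I will take the areas under the curves from 17:00 onward. Their ratio gives fold induction, and their difference gives hormone-specific activity.

Six hours is only a first guess borrowed from one culture, and a weak fragment might need eight. I will test 4, 6 and 8 hours and overnight, then choose by how clearly the response exceeds well-to-well variation.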